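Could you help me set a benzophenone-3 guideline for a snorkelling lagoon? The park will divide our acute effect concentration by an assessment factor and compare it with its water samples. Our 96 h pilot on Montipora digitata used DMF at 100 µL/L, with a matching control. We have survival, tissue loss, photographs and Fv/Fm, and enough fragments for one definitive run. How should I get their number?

Change the dosing first. DMF below 100 µL/L can make this coral eject its digestive (mesenterial) filaments, while your four endpoints can miss fifteen times that dose. Your guideline could therefore rest on stressed corals despite clean controls.

Stir excess compound in seawater, in glass, for 48 h at test temperature. Settle for an hour, pipette the central 80% and dilute. Report the lower of the bleaching EC50 and LC50, using measured concentrations.

If DMF is unavoidable, aim for 6 µL/L or less. Evidence is thin, so compare ejection in solvent and seawater controls even then.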